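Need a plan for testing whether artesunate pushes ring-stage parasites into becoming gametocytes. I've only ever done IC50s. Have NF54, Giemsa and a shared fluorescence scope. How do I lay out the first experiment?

Give synchronised rings a short artesunate pulse, let them reinvade, and measure what fraction of the new rings become gametocytes. Include a trophozoite pulse too, because the evidence for artemisinin induction is strongest at that stage, and rings may show no rise or even a fall.

Use a low-passage NF54 that you know makes gametocytes. Synchronise by Percoll purification of schizonts followed by sorbitol five hours later, or use two sorbitol treatments if a broader window will do. Set up duplicate 2 to 3 ml wells at 1% parasitaemia and 3% haematocrit. Treat rings at about 5 to 10 hours and trophozoites at 25 to 30 hours with vehicle or 5, 15 and 50 nM freshly diluted artesunate for three hours. Wash twice and move to fresh wells. Your IC50 is only a rough guide for such short pulses, and you want doses that leave at least half the parasites alive. If you can, add a positive control of serum-free, low-choline medium, with and without 2 mM choline.

Once reinvasion is complete, smear every well and count healthy rings, calling this day 1. Treated wells may lag, so check that their schizonts have gone. Then add 20 U/ml heparin or 50 mM N-acetylglucosamine to stop asexual multiplication, and maintain it with daily changes of warm medium. Smear again on day 5 or 6, when stage II and III gametocytes are easy to recognise with Giemsa. You won't need fluorescence yet.

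Conversion is final gametocytaemia divided by day 1 ring parasitaemia, and controls commonly give a few percent to around ten. Code the slides and aim for 100 gametocytes per condition, counting red cells for the denominator.

Report survival and gametocytaemia alongside conversion, since killing can raise the ratio without producing extra gametocytes. A smear taken before treatment will show how many you carried in. Use this run to choose a dose, then repeat it three times independently.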